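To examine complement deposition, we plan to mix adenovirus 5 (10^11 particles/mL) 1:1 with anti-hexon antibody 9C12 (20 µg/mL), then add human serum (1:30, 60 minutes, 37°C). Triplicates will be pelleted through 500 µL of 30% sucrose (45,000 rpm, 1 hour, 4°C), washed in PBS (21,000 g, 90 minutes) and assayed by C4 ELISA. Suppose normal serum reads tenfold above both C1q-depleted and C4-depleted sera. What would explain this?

The result is explained by classical pathway activation depositing C4b on the antibody-coated virus. C1q binds the clustered Fc regions of 9C12 on the hexons, activating C1r and then C1s. C1s cleaves C4, exposing a reactive thioester through which C4b attaches covalently to the capsid or its bound antibody. It then pellets with the virions and survives the wash. Without C1q, the antibody cannot trigger this cleavage, and without C4 there is nothing to deposit.

We might wonder whether free C4 has simply reached the pellet. However, C4 sediments at roughly 10S, against several hundred S for adenovirus, so little should cross the cushion in an hour, and the PBS wash further dilutes any carryover. More decisively, C1q-depleted serum still contains C4 and goes through the same spins. If free C4 accounted for the signal, that sample would read about as high as normal serum. Instead, it reads as low as serum lacking C4.

The tenfold difference therefore reflects C1q-dependent deposition of C4 on the virus–antibody complexes.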